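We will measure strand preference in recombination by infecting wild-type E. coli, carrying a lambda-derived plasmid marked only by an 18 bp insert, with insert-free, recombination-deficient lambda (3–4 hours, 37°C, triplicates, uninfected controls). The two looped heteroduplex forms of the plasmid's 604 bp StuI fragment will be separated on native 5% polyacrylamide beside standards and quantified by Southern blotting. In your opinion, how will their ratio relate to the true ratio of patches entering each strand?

Your readout relies on both heteroduplexes surviving equally well between formation and extraction, so the first thing to consider in a wild-type host is mismatch repair. With point markers, the two reciprocal mismatches can be repaired at different rates, and nicks or methylation can direct repair against one strand. But MutS recognises mispairs and loops of up to about four nucleotides. An isolated 18-nucleotide loop largely escapes it. Such a loop can be removed alongside a nearby repairable mismatch, but your insert is the only marker, so that route should contribute little.

Plasmid replication also removes heteroduplexes by turning each into two homoduplexes. Over three to four hours this could lower the yield considerably, but it would change the ratio only if one looped form replicated preferentially, and there is no evident reason for that. The phage's recombination deficiency leaves host RecA and RecBCD to generate the patches.

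Finally, the method needs the two forms to separate and be detected equally. Their loops have complementary sequences and can bend the fragment differently, and your standards will show the separation directly. A probe against the shared flanking sequence will detect both essentially equally after denaturation and transfer.

I would expect the background-corrected band ratio to approximate the true ratio of patches entering the two strands at this site, with no repair correction or mutS host needed. When assigning the bands, remember that the incoming DNA lacks the insert, so the patched strand is the one opposite the loop.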